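Molecules called MHC class I sit on our cells, holding protein scraps for immune inspection. Destroy an abundant protein quickly, and more of its scraps appear. But the number of holders can rise too, probably because they were waiting for cargo. Counting scraps per holder then conceals part of the increase.

Pharmacologists have their own version. Some drugs trap enzymes on broken DNA, and potency is quoted as the dose producing half the maximum damage. A resistant enzyme may suffer hardly any trapping, yet reach half of its tiny maximum at an ordinary dose. In each case, the ruler has changed length.

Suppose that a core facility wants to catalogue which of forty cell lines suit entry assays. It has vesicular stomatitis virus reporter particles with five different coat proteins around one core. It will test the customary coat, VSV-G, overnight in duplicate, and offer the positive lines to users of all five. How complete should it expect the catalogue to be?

Once again, a variable quantity is serving as a fixed measure. Such a measure blends the property of interest with its own peculiarities. Like the holders and the maximum damage, VSV-G signal can shift: it requires both that this coat gets in and that the core works afterwards. The catalogue may therefore omit perfectly useful lines, although nobody can predict which. Quoting other coats relative to VSV-G would also flatter them wherever it enters badly.

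The evidence comes from only a few lines, but cells that resist VSV-G can be infected efficiently through another coat, probably because just one entrance is shut. The facility should try all five coats on every line, with coatless particles to establish background. Reproducible signal from any coat earns a listing. Results should be given coat by coat, and lines still negative for everything at 72 hours should be labelled unresolved.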